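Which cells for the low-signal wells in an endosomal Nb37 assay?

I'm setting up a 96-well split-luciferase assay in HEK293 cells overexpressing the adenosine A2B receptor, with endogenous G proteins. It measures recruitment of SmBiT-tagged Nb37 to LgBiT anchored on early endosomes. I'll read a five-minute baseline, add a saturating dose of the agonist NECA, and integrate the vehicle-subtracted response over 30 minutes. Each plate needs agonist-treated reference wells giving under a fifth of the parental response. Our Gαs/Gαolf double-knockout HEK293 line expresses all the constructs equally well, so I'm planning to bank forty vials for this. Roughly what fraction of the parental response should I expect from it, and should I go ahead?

Your knockout will give a low signal only if nearly all the NECA-induced luminescence depends on Gαs or Gαolf. Equal construct expression removes one source of trouble, and vehicle subtraction should handle constitutive complementation and substrate decay. Endogenous adenosine receptors add no separate difficulty for any response that runs through Gs, since they lose that partner too.

The harder issue is what Nb37 reports. It was raised against Gs and recognises the alpha-helical domain exposed when the G protein opens during activation. That origin does not establish that it ignores every other Gα subunit, because they share the fold and undergo the same opening. With a receptor that coupled almost exclusively to Gs, this would matter little. A2B can also engage Gq/11 and Gi, however, and overexpression, saturating NECA and removal of competing Gs all favour those interactions. Your knockout retains those proteins.

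Weak recognition could be enough here. Split-luciferase fragments help stabilise an encounter, and a 30-minute integral collects slow, sustained recruitment as readily as an early peak. Agonist-driven changes in endosomal traffic could also alter bystander complementation, which vehicle wells would not correct. None of this proves that a residual response exists, but your limit of one fifth leaves little room for one, and forty vials would commit you to that assumption.

Since these wells only need to provide a low agonist-treated reference, blocking the receptor suits the purpose better. It suppresses the response whichever G protein carries it. A high-affinity A2B antagonist in large excess should withstand NECA at a dose that just saturates.

I would not bank the knockout for this. My rough forecast is half the parental response, with low confidence in that number and a somewhat better than even risk of exceeding your limit. Use parental cells pretreated for 30 minutes with 10 µM PSB-603, kept present during NECA stimulation, and subtract antagonist-only wells. I am fairly confident that will fall below a fifth.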